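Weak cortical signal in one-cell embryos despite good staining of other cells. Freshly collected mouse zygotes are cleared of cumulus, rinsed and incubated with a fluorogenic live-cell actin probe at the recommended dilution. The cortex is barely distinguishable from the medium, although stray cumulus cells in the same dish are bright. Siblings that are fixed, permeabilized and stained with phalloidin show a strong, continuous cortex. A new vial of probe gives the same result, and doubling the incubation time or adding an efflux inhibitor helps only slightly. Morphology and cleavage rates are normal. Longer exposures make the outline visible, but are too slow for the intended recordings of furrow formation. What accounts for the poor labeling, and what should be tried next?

The likeliest explanation is limited entry through the zona pellucida. Although porous, it can leave live zygotes poorly labeled even by small probes, which fits with bright cumulus cells and strong staining after permeabilization. A mismatch between the probe and the zygote comes next. Common fluorogenic probes such as SiR-actin favor long-lived filaments, so a rapidly renewing cortex can label poorly while remaining bright with phalloidin. The bright cumulus cells and new vial clear the reagent, and efflux seems a minor contributor.

1. Before raising dose or light, remove the zona from a few live embryos with acid Tyrode's, washing through several KSOM drops as soon as it dissolves. Pipette gently, as they become sticky and fragile. The gain is uncertain and may depend on the probe, so stain alongside intact siblings and compare at identical, unsaturated settings.
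2. In the same session, apply the present probe to formaldehyde-fixed, permeabilized siblings. A bright cortex confirms that it can bind, leaving entry or turnover as the obstacle.
3. If zona-free embryos remain dim, try a probe designed for dynamic actin, such as SPY555-FastAct or SPY650-FastAct, at 1:1000 and 1:500 for two hours, leaving it in during imaging. Compare it with a threefold higher dose of the present probe.

Judge each condition at the exposure needed for recording, resetting it for zona-free embryos, and recheck cleavage timing, because acid can damage embryos and higher doses can stabilize actin.

If none suffices, inject EGFP-UtrCH mRNA at roughly 100 to 300 ng/µl, three to four hours before imaging, using the lowest useful dose. This is the most dependable route to fast cortical recordings. If only furrow shape and timing matter, a membrane dye or DIC is simpler.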